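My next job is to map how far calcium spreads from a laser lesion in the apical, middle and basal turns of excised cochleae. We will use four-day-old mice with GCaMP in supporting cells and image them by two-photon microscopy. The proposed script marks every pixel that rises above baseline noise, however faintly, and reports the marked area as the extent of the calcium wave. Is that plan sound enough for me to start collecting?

A map made straight from that script could show calcium where there is only brighter tissue. Before hearing onset, mouse cochlea can brighten without an indicator, and it does so in all turns. The faint fringe sets my area, and that is the part I can least trust. Filtering by duration won't help, since the intrinsic damage response lasts about a minute, much like averaged GCaMP signals.

I need to see what the script finds when there is no GCaMP. I'll take about three indicator-free pups of the same age and ablate several sites, covering the three turns, with the same power, gain and lesion settings. Then I'll run the script unchanged and compare raw fluorescence changes at matching distances from the lesion.

I can also verify expression with GFP staining and draw cells and diffuse patches separately on standard-deviation projections, though I mustn't assume that makes the cell traces clean.

If the controls show negligible brightening, I'll keep the script. If they brighten appreciably, every turn gets its own indicator-free comparison, and I'll map only verified expressing cells that clearly exceed it.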